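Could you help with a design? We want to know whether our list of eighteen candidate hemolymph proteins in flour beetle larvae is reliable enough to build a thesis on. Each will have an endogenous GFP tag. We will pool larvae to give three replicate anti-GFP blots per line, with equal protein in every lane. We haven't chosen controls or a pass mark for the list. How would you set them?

The tiny volume from each beetle would be most people's worry, but pooling takes care of it. The harder matter is setting a pass mark without knowing the highest achievable score. If a method recognises only some true cases, even a perfect list scores poorly. Your ceiling is the share of circulating proteins that remain visible as GFP fusions, and demanding, say, 80% could make you abandon a sound project.

In Drosophila that ceiling can be half or lower, probably owing to impaired secretion, tag cleavage and antibody background. Beetles may behave similarly, but you will have to check.

Tag at least five independently established beetle hemolymph proteins in the same way, choosing a spread of abundance, size and processing. Blot them with the candidates, including untagged and intracellular GFP larvae. Keep the panel's failures in the denominator, and don't substitute RNA levels as a guide to what ought to appear. Your benchmark is eighteen times the fraction of the panel detected. A count near that is compatible with a reliable list, while one far below suggests false candidates or an easier panel.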